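What else might a score be measuring?

Listeners asked whether a brief tone glides up or down are swayed by how high it sounds overall. A steep downward glide that begins high is often labeled "up". Their accuracy therefore reflects where the sound sits as well as how it moves.

Viewers classifying briefly flashed, masked items may do better with one sorting rule than another. When the hardest items to see all belong to one category, an apparently empty screen probably gives the answer away. In both tasks, an incidental feature of the items enters the score.

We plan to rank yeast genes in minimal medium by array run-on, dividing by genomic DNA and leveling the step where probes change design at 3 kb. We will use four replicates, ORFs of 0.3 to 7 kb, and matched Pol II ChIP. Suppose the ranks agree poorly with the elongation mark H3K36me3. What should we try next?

Match the parts:

| Case | Score | Intended property | Intruder |
|---|---|---|---|
| Tones | "Up" answers | Direction | Height |
| Flashes | Accuracy | Processing | Visibility |
| Run-on | Signal | Transcription | ORF length |

The analogy points to length, while knowledge of these arrays supplies the direction: short genes rank too high, however many replicates we add.

Normalized run-on falls with length more steeply than ChIP, and leveling the step leaves this artifact within each class. We cannot redesign genes as we can stimuli, so we correct the numbers. Express both log2 datasets as z-scores, fit lowess length curves for each probe design, and subtract the run-on-minus-ChIP difference from each run-on score. The corrected trend should follow ChIP with no extra jump. Then recalculate the Spearman correlation with H3K36me3 to see whether it improves.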